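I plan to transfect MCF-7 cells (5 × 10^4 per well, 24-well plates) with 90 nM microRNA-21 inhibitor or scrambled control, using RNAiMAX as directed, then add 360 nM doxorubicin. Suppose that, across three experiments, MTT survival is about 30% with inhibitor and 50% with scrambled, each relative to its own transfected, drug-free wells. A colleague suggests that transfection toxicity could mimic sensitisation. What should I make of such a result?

Your colleague is right that lipid and oligonucleotide can kill cells, so the question is whether that loss survives your normalisation. Each arm is divided by its own transfected, drug-free wells. If transfection left 80% of cells alive and doxorubicin independently halved those, you would measure 40 against 80 and still report 50%. The same cancellation applies to any independent growth inhibition from blocking microRNA-21. Simple added toxicity therefore cannot turn 50% into 30%.

A subtler possibility is that transfection stresses or permeabilises cells, making doxorubicin more effective. However, the scrambled wells receive the same lipid and oligonucleotide load, so that effect should be shared, provided the two oligonucleotides have matching chemistry. To explain your result, the inhibitor would need a nonspecific interaction of its own that cut survival by a further 40%. That is possible in principle, but there is little reason to expect it at 90 nM with RNAiMAX used as directed.

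Large differences in cell density could also matter, because crowded wells can respond less to doxorubicin and compress the MTT signal. This would require the drug-free arms to end up quite different, which you can see directly in the raw absorbances you will already have. Similar values within the linear range would dispose of it.

I would take the result as sensitisation by the microRNA-21 inhibitor under these conditions. At 360 nM doxorubicin, relative MTT survival falls by 20 percentage points, to 0.6 times the scrambled value, and general transfection toxicity is already controlled for. Show the drug-free absorbances alongside the normalised data so your colleague can see this. Keep the claim to reduced viable cell signal at this dose, since MTT does not separate death from arrest and an IC50 shift would need a dose series.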